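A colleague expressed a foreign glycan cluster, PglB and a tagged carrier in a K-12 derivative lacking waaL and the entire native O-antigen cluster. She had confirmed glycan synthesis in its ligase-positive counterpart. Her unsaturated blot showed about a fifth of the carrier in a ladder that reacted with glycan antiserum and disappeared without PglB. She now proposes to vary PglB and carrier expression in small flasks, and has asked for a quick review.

Her plan is sound. Poor conversion calls for trying a wbbH-wbbL deletion when a K-12 host lacks only waaL, because the residual O-antigen genes can interfere with some foreign glycans. Her strain has already lost the whole cluster, so those genes cannot be responsible. She should proceed with the expression series, as weak PglB expression can leave most carrier unmodified. She should judge each condition by both glycosylated fraction and purified conjugate sugar per litre, and look at glycan supply if neither improves.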